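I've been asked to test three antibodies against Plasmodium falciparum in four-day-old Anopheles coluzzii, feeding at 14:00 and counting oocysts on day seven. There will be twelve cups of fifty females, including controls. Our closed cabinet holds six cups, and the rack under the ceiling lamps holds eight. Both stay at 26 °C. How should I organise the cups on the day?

Neither place takes all twelve, so the groups could end up in different surroundings just as infection begins. I could feed together and keep only engorged females, but that matches only when they eat and roughly how much. Any condition that affects the outcome by another route survives those precautions, and gets credited to the treatment.

Here that condition is light. If I put controls in the cabinet and antibodies on the rack, the controls should carry more oocysts, and a useless antibody could look protective.

Keeping An. coluzzii dark from a few hours before the meal until next morning raises both prevalence and intensity, even with the same feeding hour and similar meals. Nobody knows why, or which part of that period matters, so I'll match all of it. Every cup goes into an identical opaque box at 11:00, feeds under foil, and stays boxed for about 18 hours afterwards before returning to the 12:12 cycle. I'll put controls and treatments in both locations, and check temperature and humidity inside the boxes.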